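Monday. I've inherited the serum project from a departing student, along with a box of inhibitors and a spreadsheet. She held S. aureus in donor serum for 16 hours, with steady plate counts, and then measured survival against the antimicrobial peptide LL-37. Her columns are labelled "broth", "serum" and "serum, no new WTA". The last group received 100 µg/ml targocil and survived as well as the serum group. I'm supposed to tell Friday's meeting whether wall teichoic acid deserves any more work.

That third label is an assumption, because I can't find any WTA measurements. Blocking export sounds sufficient, but in serum targocil can leave D-alanylated WTA raised at doses higher than hers. Steady counts don't help me either, since the untreated cells weren't dividing.

I need to compare it with drugs acting on TarO, at the start of the pathway, which should hold the level down. I'll set up tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml separately, beside her three conditions, using one serum batch and plating for toxicity. Tunicamycin alone won't convince me, given its potential to affect peptidoglycan.

From equal cell numbers, I'll extract WTA for native PAGE with alcian blue and enzymatic D-alanine measurement. An arm earns her label only if (inhibitor − broth)/(serum − broth) comes out near zero on both. The doses are thinly supported, so I may have to adjust them.

After that I'll repeat the killing assay with every group in serum, and track peptidoglycan with a fluorescent D-amino acid. On Friday I'll say the question is still open.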